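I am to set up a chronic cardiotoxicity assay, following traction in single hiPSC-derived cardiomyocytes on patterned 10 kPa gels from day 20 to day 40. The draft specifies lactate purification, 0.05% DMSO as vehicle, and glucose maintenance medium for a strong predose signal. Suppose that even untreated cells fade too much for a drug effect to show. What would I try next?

One setting here was picked to flatter the baseline, yet must serve for three more weeks. A head start says little about staying power, and I could easily overlook the very thing that made the cells look good.

That points me to the glucose. Restoring it can give bigger, stronger cells on day 20 that subsequently weaken and die sooner. I might abandon a workable assay, believing that isolated cells just don't last.

So I will try never leaving the purification medium, which can support them through day 40 without glucose recovery. That means glucose-free RPMI 1640 with glutamine, B27 with insulin and 4 mM sodium DL-lactate, every two days. Since not every lab sees this benefit, I will compare untreated cells in both media to day 40, recording retention and each cell's force relative to its baseline.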